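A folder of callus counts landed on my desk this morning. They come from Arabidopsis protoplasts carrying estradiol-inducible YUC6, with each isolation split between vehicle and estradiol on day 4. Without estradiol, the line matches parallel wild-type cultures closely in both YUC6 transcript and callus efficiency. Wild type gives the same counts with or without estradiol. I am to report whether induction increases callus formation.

I should compare induced with vehicle wells, paired by isolation. That comparison misleads when an uninduced construct leaks enough of a dose-sensitive gene to shift the baseline. Here the uninduced line matches wild type in both expression and phenotype, so vehicle is a sound reference, and estradiol itself does nothing to wild-type counts. I will calculate calli per protoplast plated, subtract the vehicle value from the induced value for each isolation, and report the mean difference with its confidence interval for this dose and day.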